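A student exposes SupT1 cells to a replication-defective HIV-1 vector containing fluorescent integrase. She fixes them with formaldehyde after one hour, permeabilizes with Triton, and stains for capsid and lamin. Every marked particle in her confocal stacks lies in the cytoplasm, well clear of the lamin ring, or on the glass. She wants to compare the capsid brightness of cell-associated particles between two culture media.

**When does ordinary staining miss capsid?**
It fails when CPSF6 coats capsids inside the nucleus. In SupT1 cells, efficient detection then takes PF74 before fixation and methanol afterward.

**Does that apply to her particles?**
No. They are all outside the nucleus and need no unmasking, so her stain is suitable. Adding PF74 would only risk disturbing the capsids.

**How should she make the comparison?**
She should segment the existing stacks in three dimensions on integrase, divide each spot's mean capsid intensity by the average for identically stained glass-bound particles, and compare the media.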